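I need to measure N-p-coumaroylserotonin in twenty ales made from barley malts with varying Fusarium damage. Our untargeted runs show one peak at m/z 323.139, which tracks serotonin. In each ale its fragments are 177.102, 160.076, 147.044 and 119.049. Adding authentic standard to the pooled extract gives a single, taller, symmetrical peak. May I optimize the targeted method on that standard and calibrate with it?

Yes, you may. Tuning on this standard fails when the beer contains an isomer with one oxygen on the other side of the amide bond. That can happen with Fusarium culmorum-infected malt, where a feature of the same formula gives cinnamoyl at m/z 131.050 and separates from coumaroylserotonin. Your ales themselves give coumaroyl at 147.044. The loss, 323.139 − 147.044 = 176.095, fits serotonin, and the added standard coelutes, so your assignment is well supported.

Infuse the standard in positive mode and optimize 323.1 → 147.04 as the quantifier, with 323.1 → 119.05 as a qualifier. Set the retention window from an injection on your analytical gradient. Prepare matrix-matched calibrants spanning the expected concentrations, or use standard addition if you have no suitable blank ale. Establish recovery, carryover and the quantification limit as you normally would. Then run the twenty ales in random order with blanks and pooled quality controls. Report concentrations as N-p-coumaroylserotonin wherever retention and qualifier ratio agree with the calibrants.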